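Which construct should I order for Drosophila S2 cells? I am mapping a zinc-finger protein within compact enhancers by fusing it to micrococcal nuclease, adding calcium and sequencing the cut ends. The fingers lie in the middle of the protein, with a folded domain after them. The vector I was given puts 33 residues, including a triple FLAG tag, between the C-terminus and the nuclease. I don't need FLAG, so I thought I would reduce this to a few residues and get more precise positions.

Order the full 33 residues, because FLAG supplies part of the reach. The nuclease is anchored at your protein's terminus, and that folded domain may hold it away from DNA. A shorter linker could then give no cutting at all. With a long flexible tail, shortening would change little anyway. If you need a different cut pattern, try tagging the other end. The evidence comes from a few yeast factors, so test any short version alongside the long one, confirming calcium-dependent cleavage on a gel against free nuclear MNase.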